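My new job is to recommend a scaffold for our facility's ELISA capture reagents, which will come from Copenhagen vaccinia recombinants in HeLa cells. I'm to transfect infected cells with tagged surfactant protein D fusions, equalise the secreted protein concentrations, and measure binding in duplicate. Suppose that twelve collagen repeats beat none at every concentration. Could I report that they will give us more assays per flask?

Equalising concentrations removes one of the two things I'm being asked about. Output per flask depends on amount as well as quality, and amount can change when a protein is made another way. Even my unadjusted samples would only describe plasmid expression.

That matters with this scaffold. Collagen-containing forms can win after transfection, then be so poorly expressed from the genome that a collagen-free form with a linker wins instead. No one knows the cause, or whether our capture domains will follow suit. I could end up recommending the better molecule and the worse supply.

So I could report only higher activity per unit protein. I'll request two recombinants, the leader and the best collagen-free design, trying a flexible linker in the latter first. I'll match multiplicity and harvest time, blot for the tag, and titrate the supernatants without equalising them. My recommendation will follow their reproducible activity per millilitre.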